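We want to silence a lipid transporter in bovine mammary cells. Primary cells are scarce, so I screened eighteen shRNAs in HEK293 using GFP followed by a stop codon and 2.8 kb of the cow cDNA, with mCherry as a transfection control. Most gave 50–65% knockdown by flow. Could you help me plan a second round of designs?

The 2.8 kb of cDNA behind GFP is what catches my eye. So much sequence can make effective hairpins appear ordinary, particularly those binding far downstream. You may already own suitable ones, so rebuild the reporter before ordering more.

1. Map the eighteen sites and cover them with cow cDNA pieces of roughly 400–650 bp. Keep sites near the GFP end, with a few dozen flanking bases.
2. Make one plasmid per piece, inserting it sense-oriented immediately after the stop codon.
3. Transfect each hairpin with its matching plasmid and mCherry. Every piece needs empty-vector and non-targeting wells.
4. After 48 hours, multiply percent positive by the positive cells' geometric mean for green (G) and red (R). Using that piece's empty-vector values as G₀ and R₀, percent knockdown is 100 × [1 − (G/G₀)/(R/R₀)].
5. Advance hairpins above about 75% that leave red essentially unchanged.

Support for this approach is narrow and may not extend to your sequence, so save some mammary cells to verify the winners against the endogenous message.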